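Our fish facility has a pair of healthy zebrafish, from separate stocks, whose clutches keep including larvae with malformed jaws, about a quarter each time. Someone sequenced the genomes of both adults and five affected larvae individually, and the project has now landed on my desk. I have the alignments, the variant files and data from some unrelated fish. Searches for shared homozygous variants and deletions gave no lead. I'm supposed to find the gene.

Two different alleles of one gene would fit. I'm tempted to require a call from the male and another from the female, but then one miscalled adult costs me the gene, and zebrafish have plenty of repeats to confuse a caller.

The larvae should define my candidates. I'll take any gene, however poorly studied, with two or more rare heterozygous coding or splice-region variants common to all five. The adults' genotypes will then serve to phase and order the pairs, with one allele from each adult ranking highest.

Where neither adult has a call, I'll keep the pair and examine the family's reads, however confident the genotypes look, checking alternate counts, depth, strands and neighboring indels. Matching reads in an adult favor inheritance, sparse reads decide nothing, and a matching signal in unrelated fish suggests noise. I'll drop a pair on inheritance only if the reads justify it, then confirm the rest by Sanger sequencing.

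How often parents get miscalled like this isn't established, so I'll tally convincing unassigned variants within and outside repeats to see for myself.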